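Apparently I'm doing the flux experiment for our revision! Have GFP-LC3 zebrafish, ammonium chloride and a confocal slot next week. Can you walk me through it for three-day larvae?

You'll compare puncta with and without ammonium chloride in each experimental group, and the increase is your flux estimate. I'd start with 100 mM in embryo medium for four hours at 28.5°C. Pilot 50 and 100 mM on spare larvae this week, checking heartbeat and circulation. Match the pH across solutions, because it strongly affects ammonia uptake and toxicity.

Set up crosses the evening before fertilisation, which should be three days before imaging. Add 0.003% PTU from 24 hours if pigment will obstruct your view, treating every group alike because PTU can itself induce autophagy. Select similarly bright larvae, dechorionate any unhatched ones, and allow 10 to 15 per condition. Stagger treatments so exposure times match at imaging.

Anaesthetise in about 0.016% buffered tricaine and mount laterally in 1% low-melting agarose on glass-bottomed dishes. Keep ammonium chloride in the treated larvae's agarose and medium, since its effect reverses quickly. With a 40x water objective, take short stacks at 1 µm steps through the same trunk somites, using fixed settings that don't saturate treated samples.

Count puncta per area blind, average per larva, and aim for three independent clutches. If your slot is tight, fix overnight in 4% paraformaldehyde at 4°C and image within days. If ammonium chloride proves toxic, pilot bafilomycin A1 at around 100 to 200 nM.

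Ammonium chloride can also produce nonautophagic puncta, even in healthy larvae. If you already have an autophagy-null line carrying the reporter, pilot a few exposure times and choose one where wild type gains puncta but the null doesn't. Maternally supplied protein can leave mutant larvae with enough autophagy to spoil this check.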